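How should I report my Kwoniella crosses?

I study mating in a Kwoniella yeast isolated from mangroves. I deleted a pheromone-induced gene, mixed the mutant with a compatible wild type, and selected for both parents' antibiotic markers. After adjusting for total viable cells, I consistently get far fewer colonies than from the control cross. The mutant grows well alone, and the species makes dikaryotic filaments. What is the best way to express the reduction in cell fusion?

Calling this reduced fusion could assign your gene to the wrong stage. Your plates show only products that fused and then kept growing, and dikaryotic filaments do not guarantee the latter. The related Cryptococcus deneoformans makes them too, but often merges its nuclei early. Without the nuclear fusion gene KAR5, its cells fuse normally, yet colony yield drops to a third or a quarter. A wild-type partner does not fix that.

The most useful thing you can do is watch fusion itself. Make one parent fluorescent, wait about a day, and check around 100 pairs linked by conjugation tubes for signal on both sides. Run control, one-mutant and two-mutant crosses together.

Express the fused fraction relative to control as F, and colony frequency relative to control as R. Low F supports your interpretation. If F is near one, suspect a later failure, with relative outgrowth around R/F provided pairing is unchanged.

The connection with nuclear timing rests on just two species, so check yours using differently colored parental nuclei, and track whether products with unmerged nuclei grow.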